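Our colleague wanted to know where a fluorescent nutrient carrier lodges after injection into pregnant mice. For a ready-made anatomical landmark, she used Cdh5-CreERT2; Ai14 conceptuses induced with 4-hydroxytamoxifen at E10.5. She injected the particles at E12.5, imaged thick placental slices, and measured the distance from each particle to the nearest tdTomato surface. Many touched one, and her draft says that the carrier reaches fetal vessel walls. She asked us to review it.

Using tdTomato as the vessel landmark is customary, but here it also borders maternal blood. The pulse labels sinusoidal trophoblast giant cells and MCT1-positive syncytiotrophoblast layer I, alongside fetal endothelium and most hematopoietic progenitors. A particle touching red may therefore have crossed nothing.

She should costain MCT1 and MCT4, resolve the layers by confocal microscopy, and confirm vessels with CD34 on adjacent sections. MCT4-positive layer II lacks tdTomato, and only particles beyond its fetal side have crossed the trophoblast. Because this pattern has little replication, she should verify it in her slices before rescoring.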